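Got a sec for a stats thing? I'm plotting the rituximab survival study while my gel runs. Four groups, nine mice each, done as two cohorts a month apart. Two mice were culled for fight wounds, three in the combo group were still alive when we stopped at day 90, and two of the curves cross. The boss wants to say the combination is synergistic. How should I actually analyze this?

Use a Cox model stratified by cohort, with rituximab, the partner drug and their interaction. Synergy rests on that interaction, and nine per group gives little power.

1. Plot Kaplan-Meier curves, censoring the fight culls when removed and the survivors at day 90. Rerun with the culls as deaths to check robustness.
2. Compare the combination with each single agent by cohort-stratified log-rank tests, with Holm correction.
3. Crossing between similar curves is usually noise. If it's substantial, use restricted mean survival time to day 90 for the comparisons and interaction instead.
4. Report the interaction with its confidence interval.

Unless the interaction clearly supports synergy, write "the combination prolonged survival compared with either agent alone," provided both comparisons hold.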